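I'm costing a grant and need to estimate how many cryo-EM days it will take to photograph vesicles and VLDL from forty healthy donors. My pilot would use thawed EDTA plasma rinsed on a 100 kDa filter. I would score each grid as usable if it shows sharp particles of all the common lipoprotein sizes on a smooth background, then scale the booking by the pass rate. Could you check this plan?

That pass rate would count usable grids as failures and inflate your budget. Filter-washed human plasma looks highly granular, with VLDL discernible and LDL indistinct, going by the limited images available. Never fail such a grid on those features alone.

Pilot with size exclusion chromatography, which clears the background. Run 0.5 mL of plasma through a 35 nm qEVoriginal Gen 2 column in DPBS, discard 2.9 mL and collect four 0.4 mL fractions. Image the second, and base your booking on its yield of vesicles and VLDL per hour.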